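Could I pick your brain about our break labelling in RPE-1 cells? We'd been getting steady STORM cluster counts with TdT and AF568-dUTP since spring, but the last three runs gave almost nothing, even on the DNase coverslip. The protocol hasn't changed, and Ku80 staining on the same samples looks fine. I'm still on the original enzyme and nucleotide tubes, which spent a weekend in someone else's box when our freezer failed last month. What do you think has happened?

My bet is that the TdT lost its activity during the freezer failure. It tolerates warming poorly, and it could have sat warm before being rescued or frozen solid if the other box was at minus 80. Losing the DNase control points to the labelling reaction, while normal Ku80 suggests that your fixation and permeabilization are fine.

The AF568-dUTP is the next suspect. It is usually tougher, but the triphosphate can hydrolyse while the dye stays fluorescent, so a healthy colour doesn't clear it. Less likely is the reaction buffer or cobalt solution, particularly if it was in the same freezer or has precipitated.

Before ordering, look at a failed DNase coverslip in ordinary widefield. If the nuclei are bright, the labelling worked, and you should make fresh STORM buffer and check the 561 nm laser, since Ku80 in another channel wouldn't rule out a problem there.

If they're dark, run four DNase coverslips with fresh buffer and cobalt, covering old enzyme with old nucleotide, new enzyme only, new nucleotide only, and both new. Add a fifth without enzyme for background. Widefield is enough to see which swap restores the signal, and if all four work, it was the buffer. Use fresh DNase so the control itself isn't in doubt. If even the all-new reaction fails, borrow a working TUNEL kit to check your samples independently. If time matters more than the diagnosis, just replace everything together.

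I wouldn't compensate with more of the old enzyme, because partial activity will undercount breaks. Keep the new TdT at minus 20 in a freezer without automatic defrost, carry it in a cold block, and store the nucleotide in small aliquots in the dark. Set aside any counts collected since the failure, and repeat one of your spring conditions with the new reagents before pooling data, as labelling efficiency can shift between lots.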